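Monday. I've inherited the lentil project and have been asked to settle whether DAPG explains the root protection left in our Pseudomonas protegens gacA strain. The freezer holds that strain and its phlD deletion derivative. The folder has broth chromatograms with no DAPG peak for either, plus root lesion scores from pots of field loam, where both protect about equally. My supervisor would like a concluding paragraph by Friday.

My first impulse is to write DAPG off. But what did that deletion actually remove? It took away the cell's own phloroglucinol supply. PhlABC could still be working without GacA, and loam might provide the substrate that broth lacks. Both strains could be making DAPG on roots, however many pots I score.

I need a block after phloroglucinol, so I'll build an in-frame gacA phlA mutant and test it beside the existing pair in the same loam.

I'll also grow the trio on agar with and without 50 µg/mL phloroglucinol, lowering the dose if it inhibits anything alone. I need solvent and bacteria-free phloroglucinol controls, inhibition zones and HPLC for DAPG.

Weaker protection only without phlA, together with chemical rescue of just the existing pair, would point to borrowed precursor. I'd then complement phlA, count root populations and look for both compounds in the loam, since I have no evidence of a source yet. Equal protection throughout would make DAPG probably dispensable here.

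Friday's paragraph will say that protection doesn't require phlD and that DAPG's role is still open.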